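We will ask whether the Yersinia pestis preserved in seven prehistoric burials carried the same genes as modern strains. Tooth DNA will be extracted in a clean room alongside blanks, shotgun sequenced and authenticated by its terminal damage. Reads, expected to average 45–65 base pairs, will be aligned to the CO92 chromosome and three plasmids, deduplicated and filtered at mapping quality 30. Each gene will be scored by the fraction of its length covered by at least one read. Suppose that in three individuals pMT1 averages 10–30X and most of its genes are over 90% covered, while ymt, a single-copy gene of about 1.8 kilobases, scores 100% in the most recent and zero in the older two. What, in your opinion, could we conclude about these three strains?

Let's work out what we would see if ymt were present. At 10X, with reads of about 55 bases, a 1.8 kilobase gene should collect roughly 330 reads, and at 30X about 1,000. Even a tenfold local loss from base composition or degradation leaves dozens, so shallow sequencing cannot reasonably explain zero.

Could the mapping filter have removed them? That happens in repeats such as insertion sequences, but ymt is single-copy, and the youngest sample reaches 100% through the same pipeline. Somewhat shorter or more damaged reads in the older teeth would not erase this whole gene while leaving most others over 90% covered.

So we can conclude that the two older strains carried pMT1 without ymt, while the most recent carried the gene, as CO92 does. Because ymt supports survival in the flea gut, the older two were probably less suited to classical flea transmission, although that does not make them harmless. The pattern fits a later acquisition of ymt, but we would need their positions on a phylogeny to distinguish gain from loss.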